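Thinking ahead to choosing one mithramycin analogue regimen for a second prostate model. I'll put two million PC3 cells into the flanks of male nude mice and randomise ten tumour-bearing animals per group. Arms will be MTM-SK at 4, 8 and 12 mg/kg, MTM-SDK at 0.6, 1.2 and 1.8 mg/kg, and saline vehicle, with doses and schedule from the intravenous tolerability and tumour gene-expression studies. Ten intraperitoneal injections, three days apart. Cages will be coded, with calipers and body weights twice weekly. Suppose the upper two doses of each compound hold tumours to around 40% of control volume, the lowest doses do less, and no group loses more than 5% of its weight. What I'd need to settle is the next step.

My first thought is that the doses came from intravenous work, whereas intraperitoneal delivery could lower the peak or total exposure. That would matter if I were explaining a failure or claiming equivalent pharmacokinetics. Here, though, inhibition of distant flank tumours and weight stability would both have been measured by the intraperitoneal route. Enough drug evidently arrives, and I can keep that route. Limited absorption might contribute to the plateau, but it wouldn't make the top dose any more useful.

I also wonder whether stable weight hides toxicity, since mithramycin can affect the liver and platelets. That is worth checking with terminal blood counts and chemistry, but it already favours the lowest dose giving the full observed effect.

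That leaves MTM-SK at 8 mg/kg and MTM-SDK at 1.2 mg/kg, effectively tied. I'd take MTM-SDK at 1.2 mg/kg, intraperitoneally every three days for ten injections, into the second model against saline. It achieves the same inhibition with roughly a seventh as much compound, although that doesn't establish a wider safety margin. I'd switch to MTM-SK at 8 mg/kg if supply or the blood results favoured it, and confirm tolerability if the mouse strain changes.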